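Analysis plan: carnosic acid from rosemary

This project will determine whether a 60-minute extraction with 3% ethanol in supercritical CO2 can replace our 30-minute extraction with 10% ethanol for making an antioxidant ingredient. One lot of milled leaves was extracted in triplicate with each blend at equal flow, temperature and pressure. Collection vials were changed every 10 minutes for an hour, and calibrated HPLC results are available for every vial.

We will fit each blend's cumulative yield per gram as Y = A × (1 − exp(−kF)), where F is solvent volume per gram. Each blend will have its own plateau A and rate constant k, since forcing a common plateau overstates the benefit of time if the weaker fluid stalls early. Relative recovery will equal the 30-minute yield ratio multiplied by the 3% blend's own gain between 30 and 60 minutes. Because the literature describes both stalling and near catch-up, we will check that blend's late vials before recommending either schedule.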